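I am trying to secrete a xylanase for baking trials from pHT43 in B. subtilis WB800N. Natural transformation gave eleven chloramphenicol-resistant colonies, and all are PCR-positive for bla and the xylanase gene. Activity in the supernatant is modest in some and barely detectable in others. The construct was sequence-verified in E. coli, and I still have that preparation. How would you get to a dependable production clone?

Most people would start by adjusting IPTG or swapping signal peptides, but you have not yet shown that these cells contain free plasmid. WB800N carries a pBR322-derived plasmid at ispA, including bla, the ColE1 origin, part of tetA and cat interrupted by neo. The bla band is therefore expected regardless. Your vector can also recombine there, giving resistance and a xylanase band at reduced gene dosage.

Ideally, retransform into KO7, which has no vector remnants. If you need WB800N, take the untransformed strain through these steps too.

1. Restreak the candidates and screen across a vector-xylanase junction, which establishes presence but not location.
2. Treat cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
3. Run uncut and digested samples beside your E. coli preparation.
4. Freeze only clones showing free plasmid and every expected fragment, with neither in the host lanes.

How often integration occurs has not been measured, so weak activity does not prove it. If passing clones still secrete poorly, move on to signal peptides.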